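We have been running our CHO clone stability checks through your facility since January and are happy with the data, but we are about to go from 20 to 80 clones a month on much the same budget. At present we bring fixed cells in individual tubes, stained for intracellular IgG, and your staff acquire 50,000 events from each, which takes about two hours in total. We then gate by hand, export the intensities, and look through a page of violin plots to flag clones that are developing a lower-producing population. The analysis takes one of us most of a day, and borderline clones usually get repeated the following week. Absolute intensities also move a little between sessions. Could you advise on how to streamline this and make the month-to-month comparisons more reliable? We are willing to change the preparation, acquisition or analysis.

I would move to 96-well plates, run a common reference in every session, and replace the violin plot review with an automatically calculated percentage of low producers. Analysis is your biggest cost, so start there.

- Fix, permeabilise and stain about 200,000 cells per well in V-bottom plates. Harvest on the same day after passage, since IgG content varies with growth phase, and add a fixable viability dye, because dead cells can mimic low producers. Titrate the antibody and reserve one lot.
- Freeze single-use aliquots of a stable producer and the untransfected host. Stain both on every plate, along with a 90:10 mixture to confirm that you can detect a small low population.
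- Acquire 10,000 live singlets per well on a plate sampler. That measures a 5% subpopulation to about ±0.4 percentage points (95% counting interval), and 80 clones should take roughly your present two hours. Use bead targets to keep settings consistent, and rinse between wells to limit carryover.
- Apply one gating template in FlowJo or R. Report each clone's median relative to the reference, its percentage of IgG-negative cells, and its percentage below a fixed fraction, say a third, of its own main peak. The last is insensitive to session shifts, while the first two catch wholesale decline.
- Plot these against generation number and inspect only flagged clones. A starting rule is a five-point rise in low producers from baseline or a 25% fall in normalised median. Tune this on your files since January.
- Inspect with finely binned histograms of log intensity. R's default `vioplot` can smooth two close populations into one bulge even with tens of thousands of events, so if you used it, recheck the clones you passed. Hartigan's dip test (`diptest::dip.test`) on log intensities adds an automatic flag for a second peak, though it can miss small subpopulations.

Instead of repeating borderline clones the next week, keep spare fixed cells for a prompt restain, or let next month's trend decide. Confirm important calls by specific productivity, since intracellular IgG does not always track secretion.

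If staining costs remain too high, fluorescent barcoding lets you pool several clones per well, though it takes some development. Before switching, run 20 clones in both tubes and plates to link the old and new data.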